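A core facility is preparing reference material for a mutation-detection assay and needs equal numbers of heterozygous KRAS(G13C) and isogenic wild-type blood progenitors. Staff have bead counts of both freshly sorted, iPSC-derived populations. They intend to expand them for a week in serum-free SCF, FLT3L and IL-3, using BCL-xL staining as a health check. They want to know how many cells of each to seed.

Question 1: The recipe contains IL-3, so which genotype may run short?

The mutant may. It outperforms wild type in survival and cycling with SCF plus FLT3L, but adding IL-3 leaves it with the smaller harvest.

Question 2: Would strong BCL-xL staining be reassuring?

No, it misses the cells already lost.

Question 3: How should staff set the seeding numbers?

Reports conflict, so they should pilot both genotypes with and without IL-3 across independent differentiations. For each genotype, they then divide the required harvest by its viable fold expansion in the chosen medium.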